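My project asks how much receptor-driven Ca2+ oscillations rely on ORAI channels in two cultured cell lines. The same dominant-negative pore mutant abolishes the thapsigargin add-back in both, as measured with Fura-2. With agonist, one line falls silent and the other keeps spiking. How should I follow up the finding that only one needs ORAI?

Your only evidence of equal block is two flat add-backs, and two signals below detection need not both be zero. An invisible trickle may keep one line's stores supplied. ORAI1-E106Q, for example, largely stops oscillations in HSG cells but can spare them in HEK293 cells, which nevertheless need ORAI. The trickle is an inference, so check it in your lines.

Give each line its own zero-entry reference, using triple knockout or 5 µM Gd3+. Record this beside control and mutant cells in 2 mM Ca2+, matching mutant expression and adjusting agonist until most controls oscillate. Then expose the surviving oscillators to 5 µM Gd3+. If they stop, both lines probably depend on entry. Independence becomes credible only if spiking continues under zero entry.

Afterwards, use thapsigargin to assess each cell's maximal entry. Compare frequencies and the shares of oscillating, plateau and nonresponding cells per coverslip. In the silent line, try 1 mM Gd3+ to block entry and extrusion together. Renewed spiking indicates working release and reuptake.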